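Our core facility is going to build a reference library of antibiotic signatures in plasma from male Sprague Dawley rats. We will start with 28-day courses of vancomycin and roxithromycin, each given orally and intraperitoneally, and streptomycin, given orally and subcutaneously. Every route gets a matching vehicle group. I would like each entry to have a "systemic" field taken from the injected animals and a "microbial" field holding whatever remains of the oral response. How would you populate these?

Start with fields named for what you measured: oral versus oral vehicle, and injected versus injected vehicle. An injected signature is not automatically systemic. Intraperitoneal roxithromycin is known to enter the gut, so do not use it as that baseline. Intraperitoneal vancomycin lowers hippuric acid and secondary bile acids much as oral dosing does, through a mechanism nobody has pinned down. Any bacterial share of those drops would vanish from your "microbial" field.

Make the vancomycin and streptomycin entries qualify individually:

1. Sample feces from injected and vehicle rats before the first dose and about a week in.
2. Quantify the antibiotic, ideally adding fecal bile acids or 16S. Sequencing cannot stand alone, since oral streptomycin changes plasma markers while barely moving 16S profiles.
3. Where drug appears or bacterial readouts change, try another route and test it too.
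4. Where neither happens, subtract provisionally, confirm with day 28 feces, and investigate host causes.

For any entry without a passing fecal result, publish the two route signatures and leave both derived fields empty.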